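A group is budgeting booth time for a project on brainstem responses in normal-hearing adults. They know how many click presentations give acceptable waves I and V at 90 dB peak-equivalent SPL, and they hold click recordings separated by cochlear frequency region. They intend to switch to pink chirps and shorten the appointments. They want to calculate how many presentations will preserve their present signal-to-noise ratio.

Averaged noise falls as 1/√N, so with unchanged noise, N_chirp = N_click × (A_click/A_chirp)². Everything depends on the amplitude ratio.

The scalp response sums cochlear bands. If chirps only shifted them, aligned click bands would predict A_chirp. However, a basal band probably combines on-frequency drive, a, with off-frequency drive, b, from intense low frequencies. In a simple sinusoidal sketch, a click gives a + b, whereas a chirp introduces a phase difference φ and gives √(a² + b² + 2ab cos φ). This cannot exceed a + b, and the fractional loss grows as b approaches a.

Pink weighting strengthens b, without improving percentage apical gain. Expect less saving than with white stimuli for wave V, and perhaps none for base-dependent wave I.

Because support is limited, pilot matched clicks and chirps in quiet and under successive highpass maskers. Subtract to derive bands, align them, and calculate 100 × (chirp − click)/click from integrated absolute amplitudes. Check that these explain the broadband change, then enter measured broadband amplitudes into the formula and budget for the more demanding wave.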